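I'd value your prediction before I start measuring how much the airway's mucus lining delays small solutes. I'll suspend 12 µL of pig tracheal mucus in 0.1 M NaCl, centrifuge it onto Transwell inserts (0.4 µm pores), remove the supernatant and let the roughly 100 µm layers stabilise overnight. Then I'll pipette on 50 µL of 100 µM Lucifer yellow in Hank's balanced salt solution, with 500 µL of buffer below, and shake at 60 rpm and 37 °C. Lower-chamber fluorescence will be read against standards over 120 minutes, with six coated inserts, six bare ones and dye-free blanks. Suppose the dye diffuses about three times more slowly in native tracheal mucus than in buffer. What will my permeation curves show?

The curves depend on how much of the total resistance the mucus supplies. Taking Lucifer yellow's diffusion coefficient as roughly 5 × 10⁻⁶ cm²/s in buffer, a threefold reduction gives a 100 µm layer a resistance of about 6,000 s/cm and a diffusion lag of only about ten seconds.

The main risk is that the rest of the system outweighs this. Unstirred liquid might contribute roughly 10,000 s/cm, while the filter adds around 40,000 if it is low-porosity polyester, or 2,000 if it is polycarbonate. Intact mucus would therefore raise total resistance by only about 10 to 50%. It also increases the donor volume from 50 to 62 µL, which would slow transfer by about a fifth even if it were just buffer.

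The second risk is that the layer won't remain native. Saline washing removes soluble components, and adding four times its volume of buffer, followed by shaking, can swell or partly disperse it. The extent needs checking, but dilution or bare patches would bring the curves closer together.

I would expect both curves to rise without a resolvable lag and bend towards a similar plateau, near 90% of the dose or about 9 µM before any sampling dilution, with the coated curve only modestly behind. For the roughly 1.1 cm² area your layer implies, rough half-times are 25 minutes bare against 35 coated on polyester, or 6 against 11 on polycarbonate, with smaller gaps if the mucus disperses. You should not see a threefold slowdown, and part of the gap will simply reflect volume. Use the more porous support, sample densely in the first 15 minutes, add 12 µL of buffer to the bare controls, and check mucus coverage afterwards with Alcian blue.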